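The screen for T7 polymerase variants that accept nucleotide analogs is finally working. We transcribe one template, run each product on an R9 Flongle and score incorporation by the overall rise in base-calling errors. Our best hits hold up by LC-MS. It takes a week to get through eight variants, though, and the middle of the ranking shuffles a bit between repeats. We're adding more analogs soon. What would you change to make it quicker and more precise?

I'd barcode the variants and sequence them together. Separate Flongles cost you time and probably cause much of the shuffling, because differences in baseline error between flow cells go straight into your score.

Make versions of your template that differ only in a 20 to 30 nt barcode near the 3′ end, ahead of an encoded poly(A) tail. Transcribe separately, clean up, pool equal amounts and make one library. Where possible, leave the substituted base out of the barcodes so that incorporation doesn't affect read assignment. A MinION flow cell should comfortably take 24 variants in triplicate at 1,000 or more reads each, in two or three days including transcription. Include wild-type polymerase with and without analog in every pool, and swap barcodes between replicates.

If you'd rather keep one template, barcoded RT adapters with DeePlexiCon give you four samples per R9 run. That is less throughput, but the DNA barcodes work with any analog.

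Then sharpen the score, which you can try on existing data. Overall error dilutes informative sites with noise. Use your confirmed hits to pick positions that respond strongly, counting deletions and neighboring errors, subtract the unmodified baseline at each, and check that the ranking steadies in runs you didn't use for picking. Pick from all four bases for each analog, since with R9.4.1 and Guppy even a cytidine analog can add mismatches mostly at U, the most error-prone base. Include failed reads, since the most modified molecules often have the lowest quality. Treat variants that still overlap as ties.

Each new analog will need its own small calibration against LC-MS, because equal incorporation can give very different error rates. Screen at an analog fraction where wild type gives a low but measurable signal, and record yield too. Run hits without analog so that an error-prone polymerase can't pass as an improved one.

Check your R9 supplies before investing in those calibrations. The matching direct RNA kit has been discontinued, and moving to RNA004 means redoing them, so this is a sensible time to switch.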